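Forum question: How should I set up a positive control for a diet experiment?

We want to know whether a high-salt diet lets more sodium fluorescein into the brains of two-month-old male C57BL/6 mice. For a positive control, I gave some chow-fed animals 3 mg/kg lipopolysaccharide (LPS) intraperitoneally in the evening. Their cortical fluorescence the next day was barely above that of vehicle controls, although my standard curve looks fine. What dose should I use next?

Best answer: Go lower and give it twice. A single injection may have no useful window, because 3 mg/kg can leave the barrier nearly intact, while 5 mg/kg can kill mice for only modest leak.

With your animal protocol's approval, inject 2 mg/kg E. coli O55:B5 LPS intraperitoneally one hour after lights-off on two consecutive days. Keep a 12-hour light/dark cycle, work under red light, and base both doses on the first day's weight. Give fluorescein 24 hours after the second dose, then anesthetize, collect serum and perfuse 45 minutes later. Divide fluorescein per gram of brain by fluorescein per microliter of serum.

You can expect more consistent leak with very few deaths, but still monitor weight and humane endpoints. Why repetition helps is untested.

The dosing evidence is thin and results differ between laboratories, so confirm survival and separation from time-matched vehicle controls in a few mice first. This control covers small-molecule leak only, so it will not validate an Evans blue assay.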